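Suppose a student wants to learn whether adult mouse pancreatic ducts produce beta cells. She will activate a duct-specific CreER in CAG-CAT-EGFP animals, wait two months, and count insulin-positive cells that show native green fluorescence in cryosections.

**Would zero exclude a duct contribution?** No. In four-week-old P0-Cre olfactory epithelium, this readout misses neurons that amplified ROSA26-lacZ staining detects, for reasons still unsettled. Beta cells might be missed too.

**Would an early ubiquitous Cre control suffice?** No. It validates expression, leaving adult recombination untested.

**What should she do?** Labs' findings vary, so she should compare native and amplified GFP in her own sections. Before excluding beta cells, she should validate recombination at induction age and add a ROSA26-targeted reporter, antibody-stained alongside insulin and scored against Cre-negative pancreas.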